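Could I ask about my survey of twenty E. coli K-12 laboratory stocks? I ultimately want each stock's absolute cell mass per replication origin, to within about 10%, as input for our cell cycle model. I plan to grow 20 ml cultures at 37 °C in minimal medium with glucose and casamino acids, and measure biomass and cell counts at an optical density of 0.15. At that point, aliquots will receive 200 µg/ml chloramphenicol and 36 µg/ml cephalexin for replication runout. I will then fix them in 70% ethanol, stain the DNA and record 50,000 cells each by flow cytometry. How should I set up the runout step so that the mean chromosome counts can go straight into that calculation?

For chromosome counts to equal the origins present at sampling, we need initiation and division to stop promptly while existing forks finish. Cephalexin should handle division, apart from some cells already constricting. Several hours should let forks finish, and with 50,000 cells, counting noise hardly matters.

The doubtful step is stopping initiation. Chloramphenicol prevents new DnaA synthesis, but existing DnaA remains and can be reactivated. It also lowers ppGpp and leaves running the transcription that helps open oriC. Cells close to initiation could therefore fire after we have measured their mass.

Would we notice? Probably not, because a cell going from four origins to eight still lands in a clean peak. If a fifth of a four-origin population did that, we would count 0.8 × 4 + 0.2 × 8 = 4.8, and mass per origin would be 4/4.8, or 83%, of its true value. Even a bias shared by all twenty stocks would spoil an absolute measurement, and their differing histories mean it may not be shared.

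More chloramphenicol would not close that route, and longer incubation would simply complete the extra rounds. Rifampicin blocks the transcription as well, so it is the better choice, although its entry takes time and some backgrounds can initiate despite it. Findings are mixed across labs, however, on whether chloramphenicol really gives higher counts.

So we should replace chloramphenicol with 300 µg/ml rifampicin, added together with 36 µg/ml cephalexin at the moment we sample biomass and cell number, then shake at 37 °C for four hours before fixing. We can expect discrete peaks, with means at or below those from chloramphenicol. We can be fairly confident of the improvement, but less so of 10% accuracy in every stock.

Before using the counts directly, we should check a few stocks, including the fastest, the slowest and any with irregular peaks, against oriC copies per unit biomass in immediately quenched, drug-free samples, using digital PCR with a whole-cell recovery standard.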